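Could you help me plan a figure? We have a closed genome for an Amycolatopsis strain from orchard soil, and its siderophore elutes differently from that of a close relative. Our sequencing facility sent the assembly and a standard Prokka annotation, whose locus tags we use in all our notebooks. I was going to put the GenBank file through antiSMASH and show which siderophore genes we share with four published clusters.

The detail that matters is that your GenBank file came from a standard Prokka run. Prokka gives RNA predictions priority over overlapping protein genes on either strand, so a spurious tRNA can erase a biosynthetic enzyme. antiSMASH will not look for new genes in an annotated record, and your figure would show a loss that never happened.

1. Above all, use the assembly as input: `antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir orchard assembly.fasta`.
2. Repeat this with the four relatives' DNA, retaining their curated names and functions.
3. Pair genes by protein similarity and order. Transfer your notebook tags by position and strand, marking disagreements.
4. Follow up each blank with tblastn and look between the flanking genes. If a lone tRNA occupies a gene-sized space, read Prokka's log or rerun with `--cdsrnaolap`.
5. Label genes as present, present with an annotation conflict, disrupted or absent, using unresolved where a published sequence stops short.

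This failure is documented, though its frequency is not. Any gene you recover would still need experimental work to show activity.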